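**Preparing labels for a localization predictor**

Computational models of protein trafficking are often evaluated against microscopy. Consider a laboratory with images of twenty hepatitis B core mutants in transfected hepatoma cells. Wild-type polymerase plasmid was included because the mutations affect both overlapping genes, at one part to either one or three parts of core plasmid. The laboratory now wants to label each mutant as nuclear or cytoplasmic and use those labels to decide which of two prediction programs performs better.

The labels must be checked before either program is judged. Polymerase expressed from a second plasmid tends to shift core toward the cytoplasm, so a correct nuclear prediction may be counted as an error.

Regenerate the images at a single polymerase-to-core mass ratio below 1:5, such as 100 ng to 700 ng. Include each mutant without added polymerase, and assign a cytoplasmic label only if it holds there too. Flag mutants whose direction of change differs between conditions as unresolved.

The ratio derives from limited experience in Huh7 cells, and stronger promoters may require less DNA. To test it, titrate 0, 25, 50 and 100 ng against a fixed amount of a nuclear mutant, padding with empty vector. Choose the low end if accumulation weakens.

Labels also require a measured reference, because wild-type core may be nuclear before it builds up. Characterize it at several doses and times, then use the same dose, harvest time and antibody for all comparisons. Base each label on about 500 positive cells per coded sample in three experiments, supported by fractionation and comparable expression on Western blots.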